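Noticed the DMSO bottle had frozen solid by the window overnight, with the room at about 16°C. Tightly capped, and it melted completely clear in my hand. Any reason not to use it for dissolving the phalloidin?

No, go ahead and use it. DMSO freezes at about 18.5°C, so solidifying in a 16°C room is normal and does it no harm. It is even a reassuring sign, because absorbed water lowers the freezing point. Just make sure the whole bottle has thawed and reached room temperature before opening, and give it a swirl.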